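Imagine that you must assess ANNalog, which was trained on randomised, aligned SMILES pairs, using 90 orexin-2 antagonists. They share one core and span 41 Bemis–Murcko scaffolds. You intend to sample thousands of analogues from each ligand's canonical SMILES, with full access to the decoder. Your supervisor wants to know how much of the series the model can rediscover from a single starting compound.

**1. If each input returned about two other known scaffolds, would that show the model's limit?**

No. Excluding the input's own scaffold from both counts gives a recall of 2/40, or one in twenty, which is what canonical inputs should be expected to yield. Strings that open with the shared core raise this to about a fifth.

**2. How do you make those strings, and does their advantage prove that core position matters?**

Match the core as a substructure, shuffle atoms repeatedly with RDKit's RenumberAtoms, and write with canonical=False. Keep one string per ligand whose _smilesAtomOutputOrder confirms that the core comes first. These strings are also randomised, so their advantage could come from randomisation instead of position.

**3. What should the final run include?**

It should force the core, which helps even with identical inputs and brings recall to nearly a quarter. Supply the opening core tokens as already generated, without freezing anything you want varied. Draw 5,000 multinomial samples per ligand, and give your supervisor the mean recall from that run.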